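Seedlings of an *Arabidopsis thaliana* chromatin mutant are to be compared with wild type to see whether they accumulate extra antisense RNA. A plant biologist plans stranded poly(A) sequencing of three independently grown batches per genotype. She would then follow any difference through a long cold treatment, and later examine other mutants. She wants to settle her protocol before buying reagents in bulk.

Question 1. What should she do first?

She should run wild type and this mutant through both poly(A) selection and rRNA depletion, using the stranded kits she would buy. Each batch's DNase-treated RNA should be split between them, giving twelve libraries.

The reason comes from bloodstream-form *Trypanosoma brucei* Lister 427. There, losing the modified DNA base J creates antisense peaks near termination sites in poly(A) libraries alone. Losing histone variant H4v nearly doubles antisense across transcription units in depleted libraries alone. If seedlings have a comparable split, her single preparation could make an affected plant look normal.

Question 2. How should she analyze the reads?

She should count each strand separately, defining antisense by the direction of each annotated gene. The trypanosome recipe uses 5 kb windows with 1 kb steps, but such windows often span several *Arabidopsis* genes, so hers should stop at gene boundaries, with flanking regions counted separately. After converting to reads per million mapped reads, she should divide mutant by wild type within each preparation. She should then plot the ratios along genes, distinguishing local peaks from broad increases.

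Question 3. How does the outcome determine her order?

If the profiles disagree by more than replicate batches do, she needs both kits. If they show the same change at the same positions, one will serve to follow that effect. If neither moves, she should report no detectable antisense change, which is not proof of normal termination.

A classmate asks, "But will running both definitely catch what's going on in a plant?"

No. The trypanosome result doesn't establish what happens in seedlings, and both libraries measure accumulated RNA, so rapidly destroyed transcripts could escape both. The comparison does tell her whether the choice of kit changes her answer for this mutant. She should make the twelve libraries before placing the bulk order, and start each later mutant with both preparations.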